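How much can a cell lose before anyone notices? I have been reading about mice with a conditional receptor deletion. A brain region can stain almost normally for the RNA, and behaviour can be normal, while many neurons lack the receptor's currents. Expressing cells probably hide their neighbours, and may suffice for the tasks.

Bloodstream trypanosomes likewise grow normally after losing most of their mitochondrial ATPase. Blocking its ATP supply hurts them far more than normal cells, possibly because the remaining enzyme has no slack. In both cases, a remnant passes for the whole.

Now to my own job.

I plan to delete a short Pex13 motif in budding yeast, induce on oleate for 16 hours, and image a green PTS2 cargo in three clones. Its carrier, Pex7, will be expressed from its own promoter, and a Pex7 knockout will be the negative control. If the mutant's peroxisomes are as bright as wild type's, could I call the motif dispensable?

I would be judging machinery by its final product, which stops rising once capacity exceeds demand. Pex7 is my surplus ATPase, and bright peroxisomes are my normally behaving mouse. Yeast manages with roughly a tenth of its Pex7, so I could dismiss a motif needed for recycling it. The knockout only shows what happens with none.

I could report only that no defect was detected at native levels. To go further, I must make Pex7 scarce. I'll put a tetracycline riboswitch before its start codon in both strains, induce with 250 µM tetracycline, and blot for a similar tenfold drop. Provided wild type still imports, I'll compare again. I'll also fractionate cells with native Pex7, since extra carrier in the mutant's organelle pellet would suggest trapping.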